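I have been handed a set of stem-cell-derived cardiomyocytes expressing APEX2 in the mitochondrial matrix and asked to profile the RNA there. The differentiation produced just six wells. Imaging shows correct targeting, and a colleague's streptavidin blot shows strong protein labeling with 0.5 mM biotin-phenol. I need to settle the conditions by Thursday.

With so few wells, my worry is how much RNA reaches the beads. That blot cannot tell me, and the concentration that suits proteins leaves much RNA unrecovered. I could use ten times more biotin-phenol, but I would also collect considerably more RNA from outside the matrix.

So I will start with biotin-aniline at 5 mM, which should lift recovery while keeping it local. The probe itself hardly affects survival. After loading for 30 minutes at 37°C, I will give 1 mM peroxide for 10 seconds, then quench three times in 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extraction follows at once, then DNase and streptavidin capture.

Support for this dose comes from HEK293T cells, so I cannot promise the same gain in heart cells. I will spend two wells checking 0.5 against 5 mM biotin-aniline, measuring MT-ND1 and a nuclear transcript relative to input by RT-qPCR. If MT-ND1 recovery climbs and its advantage over the nuclear transcript persists, the other four get 5 mM.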